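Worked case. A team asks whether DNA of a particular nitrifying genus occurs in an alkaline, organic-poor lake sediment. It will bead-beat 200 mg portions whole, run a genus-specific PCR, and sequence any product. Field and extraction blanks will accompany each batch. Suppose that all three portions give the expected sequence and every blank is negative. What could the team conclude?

Solution. The cells are lysed while still surrounded by their matrix, an arrangement that can lose more DNA than the attached cells furnish. Particles may retain the DNA or protect the cells. In such sediment, separating cells first can raise the yield, though results are mixed across laboratories, and anyone reporting abundance or absence should check with whole-cell spikes.

This effect misleads only when a conclusion depends on how much DNA was missed. It may well be operating here, but losing DNA cannot produce a correct sequence in three samples while leaving the blanks empty. The team asks only about presence, and better recovery would give the same answer. It can keep its whole-sediment extraction and report that DNA of the genus is present.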